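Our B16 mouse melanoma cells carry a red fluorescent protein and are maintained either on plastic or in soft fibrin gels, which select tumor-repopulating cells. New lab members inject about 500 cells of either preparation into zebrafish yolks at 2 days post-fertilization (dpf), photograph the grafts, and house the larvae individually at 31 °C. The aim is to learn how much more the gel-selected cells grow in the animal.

1. Begin with a pilot that includes perivitelline injections at the same temperature. Cells that flourish elsewhere may increase, plateau, or dwindle in yolk, and labs disagree, so establish your own curve.
2. Photograph every day, recording age and days since injection. Expect roughly 170% of initial burden by day 3 for conventional cells and 250% for gel-selected cells. Both typically crash between 5 and 6 dpf, so a late photograph alone misses their expansion. Do not take this peak for granted.
3. Multiply tumor area by mean intensity and sum across deposits to obtain B. Check it against known injected cell numbers, because the ratios below require proportionality.
4. If the pilot peaks, lock in that day and compare preparations on B(peak)/B(0) and B(final)/B(peak). This separates net growth from persistence, which a single slope would blur. Without a peak, use B(final)/B(0).
5. If burden falls, run tolerated dexamethasone alongside vehicle. The drug prevents the B16 crash, pointing toward host rejection, although it acts too broadly to identify the cells responsible.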